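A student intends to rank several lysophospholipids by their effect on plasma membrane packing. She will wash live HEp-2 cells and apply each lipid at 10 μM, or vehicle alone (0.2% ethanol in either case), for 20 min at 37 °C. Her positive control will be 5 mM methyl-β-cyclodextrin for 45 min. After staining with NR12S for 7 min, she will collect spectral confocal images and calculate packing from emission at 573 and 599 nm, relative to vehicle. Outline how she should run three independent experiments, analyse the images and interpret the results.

She should rank the lipids by their change in generalised polarisation (GP) from the same day's vehicle, with the most negative change indicating the greatest loosening.

She should use separate passages on three days, including every lipid, vehicle and cyclodextrin each time. Treatments should be staggered in random order, with fixed microscope settings and prompt imaging of several fields before the dye internalises.

After subtracting background, excluding saturated pixels and masking the plasma membranes of intact cells, she calculates GP = (I573 − I599)/(I573 + I599). Each experiment supplies one mean per condition (n = 3). She can compare these by ANOVA blocked by day, followed by Dunnett's test against vehicle, treating closely spaced lipids as unresolved.

NR12S emission shifts towards red in loosely packed, hydrated membranes, so cholesterol extraction by cyclodextrin should lower GP. Ethanol can also loosen membranes, but 0.2% is only about 34 mM, well below the hundreds of millimolar needed for substantial disordering, and lipid and vehicle samples share it. Reproducible shifts therefore reflect each lipid's effect at 10 μM.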